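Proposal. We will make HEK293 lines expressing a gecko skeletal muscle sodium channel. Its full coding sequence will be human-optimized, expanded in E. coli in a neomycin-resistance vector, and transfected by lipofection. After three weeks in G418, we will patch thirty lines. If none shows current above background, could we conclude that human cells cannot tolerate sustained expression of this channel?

Review. There are two rounds of selection here, and the interpretation considers only the second. Any host used to multiply DNA can favour copies that keep the selected marker but lose a burdensome passenger.

Bacteria probably do this to poison frog NaV1.4, which remains unstable after conventional optimization. The gecko gene may behave differently, but if it rearranges, you would obtain resistant, silent lines and wrongly blame the human cells.

Please digest and fully sequence the transfection stock, and show that the plasmid regrows unchanged. Also budget for resynthesis in case independent clones keep rearranging. The frog gene is stabilized by encoding the identical protein in DNA as remote from the original as possible, although the evidence is narrow. Follow that design, selecting the most different synonymous codons, removing new repeats and promoter-like motifs, and turning supplier optimization off. Verify the replacement in the same way before selecting lines.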